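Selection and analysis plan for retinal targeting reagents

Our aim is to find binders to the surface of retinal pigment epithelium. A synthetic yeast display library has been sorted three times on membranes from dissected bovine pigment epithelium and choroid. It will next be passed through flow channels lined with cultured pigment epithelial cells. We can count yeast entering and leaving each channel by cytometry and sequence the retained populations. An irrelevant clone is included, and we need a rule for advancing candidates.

Every passage, starting with the first, will run through a channel of decellularized pigment epithelial matrix before reaching live cells. Sorting on tissue membranes may have favored matrix binders, which would lodge on matrix in the cell channel and look enriched over the irrelevant clone. A collagen-coated channel would probably let most through.

We will prepare matrix by culturing the cells in channels for 4–6 days beyond 90% confluence with tolerated levels of 500 kDa dextran sulfate. After enzyme-free decellularization and thorough rinsing, staining must show retained matrix. Both channels will be blocked and run at 4°C in PBS with 1% BSA. Only yeast retained on cells will be regrown.

Each channel's recovery equals yeast recovered divided by yeast entering it. We will advance candidates whose cell recovery greatly exceeds both their matrix recovery and the control's recovery, confirming this clone by clone and then with soluble protein on live cells and eye sections. Support for subtraction is thin and comes from static plates, so a run bypassing the matrix channel will test its value under flow.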